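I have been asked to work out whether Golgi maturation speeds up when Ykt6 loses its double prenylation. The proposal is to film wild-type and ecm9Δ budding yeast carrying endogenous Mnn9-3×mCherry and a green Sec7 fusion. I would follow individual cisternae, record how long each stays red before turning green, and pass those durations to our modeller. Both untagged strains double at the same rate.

Ordinarily I would build the strains and treat red lifetime as the length of the cis stage. But a cisterna with less Mnn9 could drop below detection sooner and look as though it matured faster. Most glycosyltransferases, including untagged Mnn9 and Anp1, are reduced in this mutant's purified Golgi, although that comes from one purification approach.

I may not even get the strain. Both proteins are hard to tag this way in BY4741 ecm9Δ, going only by failed constructions, with thinner evidence for Mnn9. Nobody knows why.

So I will first tag MNN9 and SEC7 separately, in both strains, side by side. If SEC7 fails too, I will troubleshoot transformation. If only MNN9 in the mutant fails, I will try another marker or tag, and I won't say lethal without tetrads.

Next I will compare total and punctate fluorescence across strains. Then I will repeat the timing with a cis protein that is not a glycosyltransferase, since those enzymes can decline together. Agreement would be support, short of proof. The modeller gets durations once both markers tell the same story.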